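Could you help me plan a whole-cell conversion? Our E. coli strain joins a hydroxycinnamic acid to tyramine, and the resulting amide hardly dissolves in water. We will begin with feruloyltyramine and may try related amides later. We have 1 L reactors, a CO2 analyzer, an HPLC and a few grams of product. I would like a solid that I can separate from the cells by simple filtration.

Keep those few grams out of the reactor. Crystallization practice would have you seed to limit supersaturation, but seeding feruloyltyramine with pure or crude solid can make the broth clog the filter. It helps respiration recover without preventing the initial drop or improving the titer.

1. Use a defined salts medium at pH 7, which keeps the substrates dissolved while the product precipitates.
2. After enzyme expression, at an OD600 of 50–75, feed ferulic acid at about 5 mM/h with 10% excess tyramine. Hold the temperature at 22–28 °C.
3. Allow dissolved product to reach seven to ten times its apparent solubility. It will precipitate spontaneously and settle near 0.2 mM.
4. Calculate the carbon transfer rate from the off-gas. Expect it to fall by about half and recover within five hours. A persistent fall with accumulating substrate means metabolism is failing. Slow the feed if that happens early, and harvest if it happens late.
5. Assay the supernatant and the whole broth, dissolving the solids of the latter in pH 11 buffer. The precipitated amount is total product minus dissolved product.
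6. Vacuum-filter promptly through 16–40 µm sintered glass, which passes the cells. More than two days at 4 °C makes filtration much harder.
7. Wash the cake once or twice with 30–50 mL of 2% HCl and dry it. Measure filtrate loss, and determine purity by mass as well as by HPLC peak area.

The case against seeding rests on few observations, and smaller doses, sieved seeds and later addition are untested. Try them only if unseeded runs fail, comparing filtration time and recovery with an unseeded control.

Check each new amide separately. Isoferuloyltyramine filters well, but coumaroyltyramine and caffeoyltyramine can clog even without seeds, and making caffeoyltyramine can suppress respiration for good.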